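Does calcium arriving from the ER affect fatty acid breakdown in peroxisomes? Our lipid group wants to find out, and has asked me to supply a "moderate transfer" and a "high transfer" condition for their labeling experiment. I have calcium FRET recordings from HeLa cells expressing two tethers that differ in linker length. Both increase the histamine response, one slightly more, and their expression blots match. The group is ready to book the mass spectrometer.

I should compare the tethers with ACBD5 present and depleted, and see where they end up, before labeling either condition. Native ACBD5 contacts can mask a real difference in transfer. Matching blots also can't tell me whether one linker impairs targeting or gathers peroxisomes by the nucleus. The lipid group could end up attributing an effect of relocation to calcium.

First, I'll pair each siRNA, control and ACBD5, with each tether and a non-bridging control. The siRNA goes in 72 hours ahead of imaging, and the tether and sensor DNA 24 hours ahead.

Second, I'll blot for ACBD5 and film peroxisomes at 50 ms per frame, looking for the faster motion that indicates detachment. Those movies must precede histamine, which slows the organelles.

Third, I'll quantify the share of tether on peroxisomes and their distance from the nucleus, cell by cell. I'll match on peroxisomal signal within the range both constructs occupy. If there is no shared range, I can't separate targeting from function.

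Fourth, I'll release ER calcium with 100 µM histamine in calcium-free buffer, wait for recovery, and supply 1 mm calcium, meaning 1 millimole per liter, to follow entry from outside. Depletion ought to cut the first response and mostly preserve the second.

Fifth, I'll list the starting ratio, maximum and rise for each response, and do the same with a cytosolic sensor. My "high" condition might simply start lower.

Sixth, I'll fit tether, depletion and their interaction using independent transfections, then see whether the differences hold at comparable targeting and position.

Finally, I'll hand these over as construct effects. A spacing explanation would need different gaps by electron microscopy, with similar targeting, position, contact extent and cytosolic behavior.

Little evidence stands behind this approach, and the matching is only a precaution. I'll ask them to hold the booking until a pilot shows whether I really have two distinct levels of transfer.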